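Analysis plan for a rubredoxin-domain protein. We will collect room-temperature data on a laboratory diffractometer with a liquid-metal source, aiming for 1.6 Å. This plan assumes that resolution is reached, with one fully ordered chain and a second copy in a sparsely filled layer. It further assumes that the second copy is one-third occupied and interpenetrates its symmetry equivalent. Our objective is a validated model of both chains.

We will rebuild in a temporary, clash-free tripled cell, because the second chain's weak, superimposed density invites tracing errors. Random layer disorder is the likeliest explanation, ahead of twinning, misassigned symmetry and overlooked superlattice spots, which we will exclude beforehand.

The model will hold three ordered copies and one second chain, fully occupied. Tripling the corresponding index and flagging all reflections, with existing free-R assignments retained, makes REFMAC5 calculate the missing two-thirds. This separates the densities without supplying new observations. After extensive validation, we will collapse the model, restore 0.33 occupancy, and base acceptance on true-cell refinement, R-free and difference density.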